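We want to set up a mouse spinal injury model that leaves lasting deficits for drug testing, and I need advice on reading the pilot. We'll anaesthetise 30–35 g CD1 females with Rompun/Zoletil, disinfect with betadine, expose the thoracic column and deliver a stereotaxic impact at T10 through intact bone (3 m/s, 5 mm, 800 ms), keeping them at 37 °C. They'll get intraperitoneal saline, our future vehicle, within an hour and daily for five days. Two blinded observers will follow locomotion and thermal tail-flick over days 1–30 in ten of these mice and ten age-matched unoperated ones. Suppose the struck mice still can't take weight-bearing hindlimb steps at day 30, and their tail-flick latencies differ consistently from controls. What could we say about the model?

The detail that stands out is that your controls are unoperated, so the groups differ in anaesthesia, muscle dissection and injections as well as the impact. For that to mislead you, those procedures would have to cause a month of hindlimb disability by themselves. They don't. Mice that have only had the column exposed normally walk well within days, and neither the anaesthetic nor five days of saline would prevent weight support at day 30. A sham group would not change your reading of a deficit this large.

You could therefore say that the procedure produces a severe motor deficit lasting at least 30 days under your intended vehicle regimen, together with altered thermal reflex responses. Failure to take weight-bearing steps corresponds to roughly 3 or below on the Basso Mouse Scale, at a time when spontaneous recovery has usually levelled off. That is the persistence you wanted, and blinded scoring supports it.

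Describe the tail-flick result as a change in a spinal nociceptive reflex. Its circuit lies below T10 and can work without input from the brain, so shorter latencies would indicate hyperreflexia and longer ones a depressed response, without telling you what the animal feels.

For the drug study, use locomotor score as the primary outcome, take the variation among your ten injured mice to set group sizes, and randomise injured animals to drug or saline on the same schedule.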